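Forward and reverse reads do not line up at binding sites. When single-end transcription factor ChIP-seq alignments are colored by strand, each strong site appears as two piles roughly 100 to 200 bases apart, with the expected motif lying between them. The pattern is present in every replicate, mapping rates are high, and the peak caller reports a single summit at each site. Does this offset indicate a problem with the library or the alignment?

No, this is exactly what a good transcription factor ChIP-seq library should look like. The immunoprecipitated fragments all contain the binding site, but single-end sequencing reads only one end of each. Reads from the left ends map to the forward strand and reads from the right ends map to the reverse strand, so you get two piles with the protein's position between them. Their separation roughly reflects fragment length, and 100 to 200 bases is normal for sonicated chromatin.

Peak callers rely on this pattern. MACS estimates the offset and extends each read in its 3' direction to the fragment length, which merges the piles into the single summit you see. There is no need to realign or to shift the reads beforehand.

For your quality report, check that the fragment length in the MACS log is close to the observed spacing. It should also be broadly consistent with your library trace after subtracting about 120 to 135 bases of adapters. Strand cross-correlation with phantompeakqualtools puts a number on the same effect, with NSC above 1.05 and RSC above 0.8 being the usual benchmarks. An additional spike at the read length in that plot is a normal consequence of mappability.

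To show one centered peak in figures, make tracks with deepTools bamCoverage, setting --extendReads to the estimated fragment length and --binSize to 10. For motif analysis, take 50 bases on either side of each summit, and carry on with the peaks you have.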